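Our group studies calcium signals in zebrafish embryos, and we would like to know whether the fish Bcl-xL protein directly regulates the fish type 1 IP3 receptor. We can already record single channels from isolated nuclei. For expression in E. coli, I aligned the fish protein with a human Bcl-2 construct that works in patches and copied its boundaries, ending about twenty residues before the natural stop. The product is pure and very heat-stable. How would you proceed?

Those last twenty or so residues form the membrane anchor, and you removed them on the strength of a relative's behavior. Even the human proteins seem to differ here: purified Bcl-2 inhibits IP3R1 without its tail, while Bcl-xL can lose the effect. That evidence is narrow and may not transfer to fish, so test both lengths.

Express the entire fish coding region with an N-terminal tag. Confirm by intact mass that the tail survived, as a routine gel can miss clipping. Heat stability does not demonstrate function, so next measure protection of dye-loaded liposomes from 100 nM Bax plus 20 nM cBid. Try 8–500 nM of each form, normalize to release without Bcl-xL, and go up to 5–10 µM before declaring either inactive. Include full-length human Bcl-xL to show that the assay works.

Then find submaximal and threshold IP3 concentrations for your receptor. Compare vehicle with both fish proteins at 0.1, 0.3 and 1 µM, and include your Bcl-2. If only the longer fish protein alters gating, its anchor is required under your conditions.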